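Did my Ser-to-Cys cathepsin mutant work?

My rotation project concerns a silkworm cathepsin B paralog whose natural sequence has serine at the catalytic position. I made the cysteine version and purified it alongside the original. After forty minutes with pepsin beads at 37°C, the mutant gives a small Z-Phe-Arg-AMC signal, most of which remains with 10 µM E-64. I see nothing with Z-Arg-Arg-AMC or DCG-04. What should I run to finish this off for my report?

It may have worked. A naturally inactive paralog carries other substitutions, so it can regain catalysis yet bind inhibitors and probes poorly. It may also destroy itself during a long activation. What matters most is assaying it fresh against the matched parent.

1. Align it with active relatives, using cathepsin B numbering. Losing Glu245 could explain the Z-Arg-Arg-AMC result. Changes at His110, His111, or Asp224 may impair CA-074 binding and exopeptidase activity.

2. Handle mutant and parent identically. Include substrate blanks, a pepsin-only mock, unprocessed zymogen, and an active relative.

3. Run an activation time course with immobilized pepsin at pH 4 and room temperature, trying 1, 2, 5, 10, and 30 minutes. Stop each sample with 10 µM pepstatin A, pellet the beads, and assay straight away. Adopt the time giving peak activity.

4. Start with about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT in 200 µL of citrate-phosphate buffer. Read for thirty minutes at room temperature and fit initial slopes. Scan pH, since the optimum may differ from that of its relatives.

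5. Titrate E-64 and CA-074 from 0.01 to 100 µM, preincubating for fifteen minutes. Hold the vehicle equally long, or decay will resemble inhibition. Residual activity is (inhibited slope − blank)/(vehicle slope − blank).

6. Check on a gel that the parent was processed and survived, and test digestion of protein substrates with pepstatin present.

Report rescue if the mutant cleaves reproducibly, its rate climbs with processing and concentration, and parent and mock stay at background. Poor inhibition or a blank blot does not cancel that. Similar activity in the parent points to contamination, and an independent preparation helps exclude a contaminant confined to one batch.

These conditions rest on little evidence, and the structural explanations are inferred. Let your own time course and titrations guide you.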